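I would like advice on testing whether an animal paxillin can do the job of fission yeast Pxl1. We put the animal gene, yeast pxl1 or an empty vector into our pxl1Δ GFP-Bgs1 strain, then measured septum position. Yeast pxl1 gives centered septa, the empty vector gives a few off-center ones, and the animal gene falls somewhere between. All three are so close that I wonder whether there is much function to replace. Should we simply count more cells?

The GFP-Bgs1 in your host strain is the first thing to address. This fusion partially suppresses ring sliding and septation defects in pxl1Δ, so your empty-vector baseline is probably already partly rescued. Cells given yeast pxl1 have centered septa and cannot improve further. Sharing the tag therefore compresses the range of your assay, and more counting would only measure that compressed range more precisely.

1. Put all three constructs into a pxl1Δ host with untagged Bgs1, keeping other markers identical. Include wild type carrying empty vector, both with and without GFP-Bgs1.
2. Grow independent cultures of the tagged and untagged sets side by side, and stain them with Calcofluor White.
3. Measure cell length L and the distance d from septum to nearest tip. Calculate percent offset as 100 × (L/2 − d)/L, and report its distribution and the fraction above 10%. Tally singly septated and multiseptated cells separately.
4. Check your baseline. Without the tag, expect roughly a third of pxl1Δ septa to exceed the threshold and about half the cells to be septated.
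5. Using the empty-vector strains, calculate (tagged mutant − tagged wild type) − (untagged mutant − untagged wild type) for each defect frequency, with a confidence interval across replicates. Negative values indicate suppression. The evidence for this rescue comes from one construct, so yours may behave differently.
6. Judge the animal paxillin in the untagged host, by how much of the gap between empty vector and yeast pxl1 it closes.
7. To claim that it prevents sliding, image a ring marker about every three minutes from spindle appearance, leaving Bgs1 untagged. Check that marker against the untagged mutant, and avoid Cdc15-GFP, which is lethal with pxl1Δ.

Until then, treat the small difference you have as a probable underestimate of the function there is to replace.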